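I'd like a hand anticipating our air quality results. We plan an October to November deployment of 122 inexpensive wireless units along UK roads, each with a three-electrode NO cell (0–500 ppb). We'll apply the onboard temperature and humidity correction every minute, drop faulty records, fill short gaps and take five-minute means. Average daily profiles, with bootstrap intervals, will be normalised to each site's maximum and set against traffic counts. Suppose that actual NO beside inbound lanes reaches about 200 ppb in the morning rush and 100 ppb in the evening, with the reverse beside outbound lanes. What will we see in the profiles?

You should see two rush-hour peaks whose heights swap with the direction of travel. Inbound sites will reach 1.0 in the morning and roughly 0.5 in the evening, while outbound sites will show roughly 0.5 in the morning and 1.0 in the evening. Expect lower values between the peaks and a minimum in the small hours, broadly following the directional traffic counts.

The thing to weigh with these cells is their response to temperature and humidity, since no onboard correction is perfect. To hide or reverse this pattern, the remaining error would have to differ between morning and evening by something approaching 100 ppb. The baseline of an NO cell shifts most in hot conditions, whereas UK autumn days are cool and typically swing by only about 5 to 8 °C. After correction, I would roughly expect residuals of a few ppb to a couple of tens of ppb. Even a 20 ppb error in the smaller peak would only move it from 0.5 to 0.4 or 0.6. Inbound and outbound units also share the same weather, so it would not push them in opposite directions. The residual will be most visible overnight, when true NO is low.

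The rest of the processing preserves the shape. Both peaks are well within the sensor's range, five-minute means easily resolve a rush hour, and normalising cancels differences in gain between units, although it also removes differences in absolute concentration between sites. About two months of data should give bootstrap intervals that clearly separate the larger peak from the smaller.

Build the profiles in local clock time, since the clocks go back in late October, and keep weekdays apart from weekends so the commuter peaks stay sharp. The morning-heavy inbound and evening-heavy outbound profiles should then be easy to tell apart.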